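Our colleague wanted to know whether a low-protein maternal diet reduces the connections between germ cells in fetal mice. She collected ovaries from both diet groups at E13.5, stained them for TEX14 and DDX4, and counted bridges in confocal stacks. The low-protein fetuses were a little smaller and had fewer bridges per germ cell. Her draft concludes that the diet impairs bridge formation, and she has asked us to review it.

Delayed bridge maturation could give the same result. TEX14 accumulates gradually, normally labeling about half of bridges at E12.5 and about nine in ten at E14.5, so lagging ovaries can look less connected. She should co-stain RacGAP, hide the TEX14 channel, and count every RacGAP ring joining two germ cells. She should then score TEX14 on those rings, accepting partial labeling. For each diet, RacGAP bridges per germ cell give abundance, and the TEX14-positive fraction gives maturity. Requiring both markers would preserve the bias. Only lower abundance would support fewer bridges.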